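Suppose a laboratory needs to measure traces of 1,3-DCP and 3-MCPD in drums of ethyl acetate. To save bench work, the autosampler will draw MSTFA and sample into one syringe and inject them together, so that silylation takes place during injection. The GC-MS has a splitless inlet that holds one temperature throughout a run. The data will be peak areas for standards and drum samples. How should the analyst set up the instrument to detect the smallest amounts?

Start with the inlet near 100 °C. In sandwich injection with MSTFA, both analytes respond more strongly there than at the customary 200–250 °C, probably because the reagent leaves a hot liner before the reaction finishes. Going below 100 °C lowers the response and increases scatter. Results differ between laboratories, so settle the temperature on your own instrument as follows.

1. Program the syringe to draw 1 µL of MSTFA, 0.2 µL of air and 1 µL of standard. Use 60 seconds splitless.
2. Inject in triplicate at 100, 150 and 250 °C.
3. Prepare a reference by heating 20 µL each of standard and MSTFA at 70 °C for 60 minutes in a sealed, unpierced vial. Inject 2 µL of it alone at the same temperatures.
4. Compare raw peak areas for each analyte. Ratios to labeled standards hide losses, because both peaks shrink together.
5. Calculate apparent yield as the sandwich area divided by the best reference area. This figure reflects both reaction and transfer. Expect less than half, even at 100 °C.

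Partial yield makes internal standards important for the drum samples. Add a labeled analogue of each analyte before any extraction, so that proportional losses cancel. They cannot restore lost signal, however, which is why the detection limit still depends on the inlet setting.

Finally, read the sandwich and reference series together. If only the sandwich improves on cooling, adopt the temperature that gives the weaker analyte its strongest repeatable response. If both improve, use the cooler setting and also examine the liner and injection volume, since something is being lost even from the finished derivative. If the hot inlet does as well or better, keep it for the drum samples.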